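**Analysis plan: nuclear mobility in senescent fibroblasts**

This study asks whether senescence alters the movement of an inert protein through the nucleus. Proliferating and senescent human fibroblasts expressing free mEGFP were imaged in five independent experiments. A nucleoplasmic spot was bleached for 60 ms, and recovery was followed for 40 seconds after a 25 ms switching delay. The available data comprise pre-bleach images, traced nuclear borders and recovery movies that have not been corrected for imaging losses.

Most analysts would first apply a one-component, instantaneous-bleach formula and compare the resulting D values. However, neglecting movement during the bleach biases D downward, as does overlooking a slow pool. Because slow molecules bleach more deeply, a few percent in one group could produce an apparent difference despite identical fast diffusion.

Recovery will therefore be simulated within each traced border, treated as impermeable, with the 60 ms bleach, 25 ms delay and imaging losses included. Concentrations will start uniform, bleach strength will be matched to the first post-bleach profile, and output will be normalised like the data.

Published evidence for a slow pool is inconsistent, so each group will be tested for one. A one-component least-squares fit will precede a two-component fit, initialised at 50 µm²/s, 1 µm²/s and a slow fraction of 0.05, with other starts also tried. The second component will be retained only where it removes a reproducible deviation in averaged residuals, particularly in the first frames.

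Fast D and any whole-nucleus, pre-bleach slow fraction will be separate outcomes, with confidence intervals from resampling experiments. Fluorescence correlation spectroscopy will provide a cross-check if available.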